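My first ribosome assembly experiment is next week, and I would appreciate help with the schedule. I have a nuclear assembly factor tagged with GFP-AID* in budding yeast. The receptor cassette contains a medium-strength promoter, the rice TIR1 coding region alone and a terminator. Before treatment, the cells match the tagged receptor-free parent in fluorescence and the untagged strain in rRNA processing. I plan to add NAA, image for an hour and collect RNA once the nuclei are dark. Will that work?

Your schedule is a reasonable one. An hour can be too short when a budding yeast strain carries Skp1 fused to TIR1, because that design protects the starting protein level but can stretch nuclear clearance to a couple of hours. Your cassette encodes TIR1 alone, so that source of delay is absent. Your baseline checks are also satisfactory, and you can proceed with the existing strain.

Grow the cells to early log phase, take starting images and an RNA sample, and add 1 mM NAA. Run a solvent-only culture and an NAA-treated receptor-free culture alongside them, so that you can separate depletion from bleaching and from effects of the chemical itself.

Image every few minutes, subtract background, and divide each reading by its starting value. Nuclear signal may be gone in roughly twenty minutes, although targets vary, so let your own curve set the harvest time. Collect RNA from all three cultures when the depleted nuclei reach background and again at one hour. Repeat with independent cultures, and compare the rRNA intermediates with those in the controls.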